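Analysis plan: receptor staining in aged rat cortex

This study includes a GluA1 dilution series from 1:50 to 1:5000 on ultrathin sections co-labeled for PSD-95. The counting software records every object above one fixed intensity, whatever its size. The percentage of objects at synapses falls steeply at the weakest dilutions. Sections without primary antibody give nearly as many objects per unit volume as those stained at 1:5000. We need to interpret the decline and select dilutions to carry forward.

The usual approach treats a falling synaptic percentage as the sign of overdilution, and its flaw is that the sign may never appear. With image normalization and size filtering, a validated antibody can keep about the same percentage over a hundredfold dilution while detected synapses fall severalfold. Evidence for that behavior is limited, and the role of the processing is untested.

Our counts come from a fixed intensity cutoff, and the sections without primary antibody show that it admits a substantial background. Those objects remain in the denominator as true labeling fades. We will therefore read the decline in the ordinary way, as background overtaking the stain.

For each dilution, we will divide objects colocalized with PSD-95 by all objects in the GluA1 channel. We will plot this percentage alongside total and control counts per unit volume. Dilutions where the percentage has dropped and counts approach the control will be excluded. We will carry forward those near the highest percentage, favoring the ones that retain the most synapses per µm³.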